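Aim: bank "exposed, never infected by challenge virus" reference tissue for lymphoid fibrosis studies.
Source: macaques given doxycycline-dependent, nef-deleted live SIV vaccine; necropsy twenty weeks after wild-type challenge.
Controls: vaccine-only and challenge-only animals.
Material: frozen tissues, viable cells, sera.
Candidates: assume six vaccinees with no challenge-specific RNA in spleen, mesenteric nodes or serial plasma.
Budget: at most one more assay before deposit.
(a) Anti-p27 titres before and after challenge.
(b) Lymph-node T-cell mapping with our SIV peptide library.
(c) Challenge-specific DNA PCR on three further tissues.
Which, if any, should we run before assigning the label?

Negative serial plasma makes sustained systemic infection by the challenge virus unlikely, and negative spleen and mesenteric nodes argue against active replication there at necropsy. Neither excludes a brief, local infection that was contained during the intervening twenty weeks. That history matters for a fibrosis reference, because collagen deposition can outlast its cause. The bank could thus be mislabelled even with every RNA result correct and both control groups behaving properly.

Challenge-specific DNA PCR could reveal silent provirus, and a positive would be decisive. However, it requires infected cells to have persisted in the particular pieces sampled. Three more negative tissues would leave a cleared or distant focus nearly as plausible as before. Immune memory is better suited to detecting a past event, since it persists and spreads beyond the original site.

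Anti-p27 titres offer such a record, but both viruses make p27. A rise could reflect vaccine antigen, depending on doxycycline timing and residual expression, while a small challenge infection might not boost an established titre at all.

Most T-cell responses would be ambiguous for the same reason, but the nef deletion provides an exception. Only the challenge virus encodes the missing Nef sequence, so T cells recognising it would point to challenge-derived protein, most plausibly made in infected cells. Viable cells are available, and the existing animals can establish whether the distinction works: vaccine-only controls should lack these responses, and challenge-only controls should show them. A very limited infection might still fail to prime a response, so a negative cannot prove that infection never happened.

Run (b), ensuring that the library covers the deleted Nef region and scoring those peptides separately from any sequence the vaccine retains. Exclude candidates that respond to them as probably infected. Deposit those that respond to shared SIV antigens but not to the deleted region as "exposed, no virological or Nef-specific T-cell evidence of challenge infection". If the controls do not separate, or a candidate's cells respond to nothing, its label should claim only that challenge RNA was undetected.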